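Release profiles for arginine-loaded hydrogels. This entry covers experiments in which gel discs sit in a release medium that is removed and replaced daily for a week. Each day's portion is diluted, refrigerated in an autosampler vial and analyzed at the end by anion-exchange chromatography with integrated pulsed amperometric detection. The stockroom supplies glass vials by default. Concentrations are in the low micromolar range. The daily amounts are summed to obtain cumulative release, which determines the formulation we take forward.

Arginine is scarcely retained on this column, so other early-eluting material is counted as arginine. Unwashed glass supplies such a signal, and summing daily amounts adds the error again for every portion. A gel that has stopped releasing can therefore appear to continue.

1. Test the containers with pure water before starting. Inject from each vial type just after filling and after a full week at 4 °C. Look for added signal before assuming adsorption. Glass may contribute about half a µmol/L at once and a few µmol/L by the end, an increase that fresh standards cannot offset. These estimates have limited support, so rely on your own blanks.

2. Convert the blank peak to apparent arginine, b, and calculate the expected bias as 100 × b/C percent, where C is the lowest true in-vial concentration. Require C above 20b for an error below 5%. The error is roughly additive, so weak portions suffer most.

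3. Request polypropylene for samples, standards and blanks, because this avoids the glass peak. A slight, unchanging negative response is possible.

4. If only glass will do, soak it in detergent for 12 hours, rinse thoroughly in pure water and dry at 80 °C. Repeat step 1, since washing has not been shown to protect stored samples.

5. Dilute into the verified calibration range, such as 1.5–30 µmol/L with a quadratic curve. Rerun standards regularly, because electrode aging reduces the response over days.

6. Analyze medium from an unloaded gel, both unspiked and spiked at three levels, and aim for 90–110% recovery. Examine any unspiked peak by an independent separation, because a matching retention time does not establish identity and the background may vary.

7. Once these checks pass, multiply each concentration by its dilution factor and collected volume, then sum the amounts. Remeasure from clean collections if the checks fail, since the total preserves every upward error.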